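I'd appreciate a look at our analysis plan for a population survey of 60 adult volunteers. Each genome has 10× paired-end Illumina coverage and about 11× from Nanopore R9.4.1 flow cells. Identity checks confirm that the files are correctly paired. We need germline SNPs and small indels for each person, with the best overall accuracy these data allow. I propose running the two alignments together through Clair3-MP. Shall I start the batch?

Noisy long reads bring both extra evidence and extra mistakes, and the balance depends on how much the short reads have already settled. At 20× or 30× Illumina, most genotypes are clear, so a thin layer of Nanopore mainly contributes misleading indel alleles and can multiply the error two- or threefold.

Your Illumina coverage is 10×, comfortably under the rough boundary of 15×. Many heterozygous sites will have only a couple of supporting reads, and further observations help even when they are imperfect. Your proposal is the right one.

1. Select the model for Illumina plus R9.4.1, and supply both alignments for each volunteer. Expect something like half the overall error of Illumina alone.
2. Include a control genome with established genotypes, unseen in training and thinned to 10× and 11×. Laboratories have not all found the same benefit, so this tells you yours.
3. Call that control from each platform separately too, and verify that the two-platform F1 is highest, examining SNPs and indels individually.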